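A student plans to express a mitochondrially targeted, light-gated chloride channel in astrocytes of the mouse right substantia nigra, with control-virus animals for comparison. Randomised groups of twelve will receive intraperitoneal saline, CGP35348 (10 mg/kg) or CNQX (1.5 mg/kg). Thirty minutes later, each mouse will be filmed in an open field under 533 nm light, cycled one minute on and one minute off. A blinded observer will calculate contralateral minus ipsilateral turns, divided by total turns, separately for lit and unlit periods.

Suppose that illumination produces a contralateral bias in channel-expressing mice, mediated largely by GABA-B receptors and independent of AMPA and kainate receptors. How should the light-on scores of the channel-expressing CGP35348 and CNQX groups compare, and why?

The score runs from −1, when every turn is ipsilateral, to +1, when every turn is contralateral. In channel-expressing mice given saline, illumination should make it positive, reflecting an excess of leftward turns.

CGP35348 is a GABA-B antagonist that enters the brain. Since these receptors carry most of the effect, blocking them should reduce the bias. Some may remain, because the dose is modest and the mechanism is not exclusively GABA-B dependent. CNQX blocks AMPA and kainate receptors, which the response does not need, so it should leave the bias intact.

Could either drug change the score simply by making the mice more or less active? The score is a proportion: 30 contralateral and 10 ipsilateral turns give 0.5, and so do 15 and 5. A systemic drug also reaches both hemispheres, so it has no reason to favour one direction. Sedation would matter if the mice made too few turns to give a reliable ratio, but that is unlikely at these low doses. The unlit periods also provide a reference for each animal under the same drug.

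The CGP35348 group should therefore have lower light-on scores than the CNQX group. Its scores should shift towards the near-zero values of unlit periods and control-virus mice, while the CNQX group keeps a clear contralateral bias, similar to that seen with saline.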